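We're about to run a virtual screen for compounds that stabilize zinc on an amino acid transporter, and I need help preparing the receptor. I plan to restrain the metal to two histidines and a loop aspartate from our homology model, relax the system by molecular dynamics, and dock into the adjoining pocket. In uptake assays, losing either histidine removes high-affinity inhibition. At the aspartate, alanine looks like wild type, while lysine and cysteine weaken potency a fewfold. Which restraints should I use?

Start with no imposed zinc bonds. Your pocket depends on an aspartate contact that the alanine result puts in doubt. If the loop is misplaced, a restraint will lock in the error, and you will rank every compound against the wrong shape.

The fewfold shifts do not justify that bond. An introduced lysine can influence zinc from outside the site, cysteine may supply a new ligand, and an IC50 is not a binding constant.

Before docking, look for zinc-bound structures of your transporter or close relatives, and measure the metal's distance to every plausible side chain. Give those distances more weight than your modelled loop. Build alternative loops in the available conformations and simulate them unrestrained, remembering that even a stable pose does not prove coordination. Then make alanine mutants of the competing candidates, verify surface expression and uptake, and repeat the full zinc titration.

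The aspartate could still be a ligand whose loss is tolerated, and reports from different labs are mixed. Let these checks decide, and treat any docking done before then as provisional.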